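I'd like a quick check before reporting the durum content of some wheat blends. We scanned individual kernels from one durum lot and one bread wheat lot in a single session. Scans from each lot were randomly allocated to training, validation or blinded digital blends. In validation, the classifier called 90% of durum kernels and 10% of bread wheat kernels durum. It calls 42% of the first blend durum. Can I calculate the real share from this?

Use the ordinary error-rate correction: share = (flagged fraction − false positive rate)/(sensitivity − false positive rate). That gives (0.42 − 0.10)/(0.90 − 0.10), or 40% durum.

This calculation can mislead when a new lot, instrument or site changes how each class looks, and you would then need a sample with confirmed identities. Your validation and blend scans were randomly allocated from the same lots and session, so the error rates carry over. Report 40%, with an interval reflecting sampling error in both the blend and the validation set.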